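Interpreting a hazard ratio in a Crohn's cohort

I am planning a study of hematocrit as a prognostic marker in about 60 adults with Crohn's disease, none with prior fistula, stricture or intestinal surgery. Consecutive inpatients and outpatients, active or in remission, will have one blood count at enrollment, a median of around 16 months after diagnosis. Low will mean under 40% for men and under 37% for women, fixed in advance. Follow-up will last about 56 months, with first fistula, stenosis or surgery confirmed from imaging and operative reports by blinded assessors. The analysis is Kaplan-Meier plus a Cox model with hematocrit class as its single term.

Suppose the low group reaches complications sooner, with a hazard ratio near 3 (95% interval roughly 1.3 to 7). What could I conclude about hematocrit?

I start with what hematocrit measures, the fraction of blood volume occupied by red cells. In Crohn's disease it falls with intestinal bleeding, poor absorption and inflammatory restriction of iron supply. Intravenous fluids can lower it and dehydration can mask anemia, but shifts of a few points would mostly reclassify patients near the cutoff.

My larger concern is that the low group will contain more patients sampled during a flare. If hematocrit carried no information beyond current activity, would the curves still separate? They probably would. As a rough illustration, suppose 75% of the low group and 25% of the others have active disease, and activity triples the hazard. Their average relative hazards would be 2.5 and 1.5, giving a ratio near 1.7. Reaching 3 would take a much stronger effect and tighter overlap between anemia and flares, although 1.7 does lie within the interval. So I can readily see activity explaining part of the association, and I cannot exclude its explaining all of it.

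Would that make the prediction false? I don't think so, because a marker can forecast complications precisely by reflecting the inflammation that produces them. The blood count precedes the recorded outcomes, nobody has a known complication at entry, and consecutive enrollment captures the mix of patients in whom it would be used. Activity would undermine a claim of independent or causal effect, but simple prognosis requires neither.

I would conclude that low hematocrit at enrollment marks a higher risk of first fistula, stenosis or surgery in this mixed population, with about three times the hazard, though the true increase could be modest or large. I would report that as an unadjusted prognostic association, timed from the blood draw. It would not show that hematocrit adds to CRP or clinical assessment, that it predicts equally well at diagnosis or in remission, or that correcting anemia prevents complications.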